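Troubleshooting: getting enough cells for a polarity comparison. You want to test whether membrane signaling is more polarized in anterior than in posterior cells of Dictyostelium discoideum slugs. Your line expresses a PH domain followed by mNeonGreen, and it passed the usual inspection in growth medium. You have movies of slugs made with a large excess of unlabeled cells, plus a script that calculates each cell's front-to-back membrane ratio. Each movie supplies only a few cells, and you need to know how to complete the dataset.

**Likely cause.** Check the reporter before collecting or pooling more movies. When nothing follows its C-terminus, mNeonGreen can become undetectable in most slug cells despite working during growth. Dilution conceals this, because the rare cells still visible may show perfectly correct localization. More movies would simply enlarge a potentially biased sample.

**Remedy**

1. Develop the labeled line alone and view whole slugs. Mostly dark slugs from a broadly fluorescent culture show that dilution does not explain the shortage.
2. Determine where the PH domain can be tagged. If its N-terminus is available, rebuild it in the order mNeonGreen, linker, domain, stop codon.
3. Also build the domain followed by Achilles. This is your control, and your replacement if the fluorophore has to stay at the end. Excite it at 488 nm and collect through a GFP filter.
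4. Use coaA if you want more uniform expression than act15 provides. That change alone will not restore mNeonGreen.
5. Compare the original and both new constructs without varying the backbone, promoter or imaging conditions. Take background-corrected intensities from growing cells and from the anterior and posterior of around ten slugs each.
6. Divide each slug median by its growing-cell median to obtain retention. Retention much poorer than that of Achilles implicates the fluorophore or where it sits.
7. Look for clumps of fluorescence and confirm localization with an independent marker. Choose mScarlet-I or mTurquoise2 for that channel, as mCherry and mTagBFP2 may aggregate.
8. Repeat the mosaics with a validated line. Calculate the polarity ratios and compare regions, treating each slug as a replicate.

**Caution.** Experience across laboratories is inconsistent, so let your own retention values settle the diagnosis. Degradation is only an inferred mechanism, and reordering has been shown to help Lifeact but remains untested for PH domains.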